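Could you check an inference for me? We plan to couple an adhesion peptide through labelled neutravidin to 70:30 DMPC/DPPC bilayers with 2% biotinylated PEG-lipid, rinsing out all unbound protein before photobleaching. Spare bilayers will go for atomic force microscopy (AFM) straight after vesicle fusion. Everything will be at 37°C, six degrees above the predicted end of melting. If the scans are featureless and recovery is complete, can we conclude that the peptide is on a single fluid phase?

Free protein drifting into the spot can mimic recovery, but your rinse takes care of that. My concern is that your sharpest test is done on an unfinished sample. When a material is barely past a transition, a later assembly step can alter its state, and an earlier inspection can't reveal that.

For you, that step is neutravidin binding. In this mixture it creates domains below 300 nm, probably gel, by a mechanism that isn't understood. Your AFM would come before they form, and your fluorescence would miss them, because they're too small to see and the anchors move around them. Both tests would pass, and you would overstate the fluidity. You could claim only mobile ligands in a connected fluid that may contain gel nanodomains.

To say more, keep the bilayer in the AFM liquid cell at 37°C after scanning a few 3 µm fields. Add neutravidin at your experimental loading, leave it about an hour, and rescan. Image coated DMPC too, since mere protein clusters should turn up there as well. Finally, compare diffusion coefficients on the two, with support, anchor fraction, temperature and loading matched. Even a 15% deficit, if reproducible, suggests obstacles. Claim a single phase only if coupling adds no domains and diffusion matches the fluid reference.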